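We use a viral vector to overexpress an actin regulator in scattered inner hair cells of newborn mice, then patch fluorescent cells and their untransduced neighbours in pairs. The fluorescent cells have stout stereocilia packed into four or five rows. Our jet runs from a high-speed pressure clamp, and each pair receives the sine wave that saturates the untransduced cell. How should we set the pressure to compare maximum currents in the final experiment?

Your pressure is calibrated on a normal bundle, while its partner has stout, surplus rows. Those may move too little at that setting, and a larger sine wave can pull them apart before all their channels respond. Pairing cannot cancel an underestimate that affects only one partner.

Set the amplitude cell by cell, stopping when the current levels off and staying below pressures that split pilot bundles. Then command two identical bursts separated by a steady push toward the tallest row. Try five cycles at 50 Hz and a 100 ms push at a quarter of peak pressure. Decide in pilots whether the push continues through the second burst. Increase only the push, gently, until that response stops growing.

Divide the second mean peak-to-peak current by the first. A ratio above one points to missed current, provided that bursts without the push stay equal. Compare ratios and largest reproducible currents within pairs, excluding sweeps after damage and treating unsaturated values as lower bounds. This approach rests on a single mouse mutant, so your pilots must establish whether it helps here.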